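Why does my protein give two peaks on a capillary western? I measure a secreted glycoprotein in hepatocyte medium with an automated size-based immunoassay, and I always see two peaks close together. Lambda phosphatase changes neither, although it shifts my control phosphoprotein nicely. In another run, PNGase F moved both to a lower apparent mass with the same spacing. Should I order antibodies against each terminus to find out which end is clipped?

Best answer: Before ordering, put both enzymes into the same sample. Two forms that differ by phosphate can withstand each digest and still become one after both. Glycans might obscure the mobility difference, or glycans or folding might keep phosphatase from its target. Your control shows activity but rules out neither possibility.

Denature some medium, quench the SDS with nonionic detergent, and prepare four tubes: no enzyme, phosphatase, PNGase F, and PNGase F followed by phosphatase. Match buffers and incubations, supply manganese for lambda, include protease inhibitors, and omit phosphatase inhibitors. Load them in one run.

Now overlay the PNGase F trace and the two-enzyme trace. If two peaks become one with roughly their summed area, phosphorylation is the likely cause. Missing area could mean degradation, so also check that inhibited phosphatase leaves both peaks. If complete digestion leaves two, terminal antibodies make more sense, though resistant phosphate remains possible.

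The evidence for this effect is slim and comes from ordinary blots, so let your own overlay decide.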